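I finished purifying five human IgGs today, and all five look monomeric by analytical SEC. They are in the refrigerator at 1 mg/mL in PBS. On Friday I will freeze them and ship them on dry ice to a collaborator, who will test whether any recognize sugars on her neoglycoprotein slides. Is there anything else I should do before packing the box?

Yes, stabilize them before Friday. Unprotected freezing can make IgG bind a handful of spots, mimicking real specificity even when SEC still looks monomeric. Mix four parts antibody with one part 1 M trehalose, giving 0.2 M trehalose and 0.8 mg/mL IgG, then freeze single-use aliquots. A final 1% BSA also works.

Have your collaborator assess quality on the slides. Send an identically handled antibody against a protein, and ask her to compare fresh and deliberately freeze–thawed control IgG to locate artifact-prone spots. Distrust binding confined to those spots.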